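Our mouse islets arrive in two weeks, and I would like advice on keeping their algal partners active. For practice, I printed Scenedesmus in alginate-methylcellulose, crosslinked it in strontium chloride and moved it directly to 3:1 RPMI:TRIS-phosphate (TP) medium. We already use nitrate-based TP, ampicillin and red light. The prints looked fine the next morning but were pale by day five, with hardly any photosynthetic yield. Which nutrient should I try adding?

Change the transfer before you change the recipe. Scenedesmus taken directly from strontium into an RPMI blend can fade in just this delayed way, even in a medium that can otherwise support it.

Use the coming week for three sets of prints, all crosslinked for ten minutes in 70 mM SrCl₂. Drain the first set, immediately immerse it in TP for a full five minutes, and then switch to your blend. Merely rinsing will recover little activity. Handle the second set as before, and leave the third in TP throughout.

After one, four and seven days, inspect the color and determine Y(II) = (Fm′ − F)/Fm′, with F the steady signal in the light and Fm′ the saturating-pulse peak. Expect the soaked set to approach the TP set within four to seven days, and check dissolved oxygen if it starts slowly. These controls matter because the effect is unexplained and established for only one strain.

Islets reportedly tolerate the soak, but confirm that by staining soaked and unsoaked ones for viability. The insulin stimulation index alone can hide heavy losses.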